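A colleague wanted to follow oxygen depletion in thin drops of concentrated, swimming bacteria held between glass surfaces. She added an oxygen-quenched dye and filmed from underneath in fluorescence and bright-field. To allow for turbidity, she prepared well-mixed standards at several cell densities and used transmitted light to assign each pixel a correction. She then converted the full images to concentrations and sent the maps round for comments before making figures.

The outer parts of these maps may be sound, but the centres need different treatment. Bacteria that lose motility without oxygen fall to the bottom glass and screen the dye from the objective. The lost light is then counted as oxygen. Her correction cannot be trusted to remove this, since transmission averages over depth and her standards contain no settled layer.

The actual bias has not been quantified. As an illustration, if removing oxygen brightens a dye 7.5-fold, losing half the light makes zero look like about 15% of air saturation. She can look for it as an inward rise, which oxygen entering only at the edge would not produce.

I recommend tracing the dense core in each bright-field frame, verifying immotility under high magnification, and reporting that area as anoxic by inference. She should convert only the motile shell, by subtracting background, averaging by distance from the edge, dividing by the air-saturated signal and inverting her calibration. Values should approach zero at the traced boundary, and any oxygen totals should include the shell alone.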